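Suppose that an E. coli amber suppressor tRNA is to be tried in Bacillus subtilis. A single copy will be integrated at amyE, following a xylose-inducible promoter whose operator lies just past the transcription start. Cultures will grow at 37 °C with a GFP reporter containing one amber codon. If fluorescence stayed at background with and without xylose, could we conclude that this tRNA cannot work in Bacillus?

Notice that a control sequence will be copied onto the front of an RNA that is itself the working product. Cells trim their own precursors accurately, but that is no assurance that they will trim an invented one.

Here the addition is the xylose operator. If it disables the tRNA, we would blame the host for a fault of the construct. In E. coli, a lactate promoter's transcribed operator can abolish suppression despite RNase P, for reasons unknown. In Bacillus this is only a suspicion, but it prevents the conclusion.

To test it, insert a hammerhead ribozyme after the operator, cutting immediately before the tRNA's first nucleotide, with no spacer. This restores activity in the E. coli case, whereas a native leader is untested. Compare active and catalytically dead ribozymes, with and without xylose. If the extension is to blame, only the active version should give inducible fluorescence.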